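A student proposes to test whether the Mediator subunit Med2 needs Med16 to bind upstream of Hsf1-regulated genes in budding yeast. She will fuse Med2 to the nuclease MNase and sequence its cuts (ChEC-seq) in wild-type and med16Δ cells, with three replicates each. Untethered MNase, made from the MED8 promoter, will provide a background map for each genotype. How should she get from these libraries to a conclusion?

1. Why must she compare the two background maps before dividing by them?

In budding yeast, untethered MNase made from the MED8 promoter gives a higher signal once Med16 is deleted. Unless Med2-MNase gains in proportion, division makes mutant binding look too weak. She should scale to counts per million and ask whether the genotypes' controls differ beyond replicate spread in the windows she will score. She also needs a western blot of the fusion, as the deletion alters how much of some fusions the cell contains.

2. What should she do with each outcome?

When nothing shifts, she keeps fusion/control. When fusion abundance shifts, she tries depleting Med16 rapidly and confirms that fusion and control are stable in that design.

When just the control shifts, she calculates fusion/control and a ratio internal to each library. After averaging scaled replicates that agree, she adds up signal in the 500 bp preceding each transcription start site (U) and the 500 bp centered on each transcription end site (T). She takes log2(U/T) for fusion and control separately, then compares genotypes over her predefined Hsf1 targets by Wilcoxon rank-sum test. She can try a count floor if low T makes replicates unstable, and try excluding end windows that overlap a neighboring bound upstream region.

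Med2 must avoid gene ends, whose accessibility the deletion must not selectively change. The control's U/T must be low and similar across genotypes, with the wild-type fusion plainly above it.

3. Her benchmate asks, "If you go to all that trouble, can you count on the new ratio being right?"

No. It tells retained Mediator subunits from reduced ones across gene sets, but it can miss losses evident in tracks. Whether it beats division or escapes the effects of enzyme dose is unsettled. She should report a change in the Hsf1 set when both ratios show it, and use chromatin immunoprecipitation at those sites if they disagree or U/T fails its requirements.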